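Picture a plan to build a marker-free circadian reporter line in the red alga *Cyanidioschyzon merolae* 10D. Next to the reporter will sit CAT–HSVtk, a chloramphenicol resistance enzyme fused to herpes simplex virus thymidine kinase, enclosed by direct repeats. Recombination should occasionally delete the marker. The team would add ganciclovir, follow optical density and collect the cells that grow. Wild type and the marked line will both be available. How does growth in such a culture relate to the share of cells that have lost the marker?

Let f be the starting fraction of marker-free cells. Suppose they multiply by a factor W during selection, while carriers change by a factor M. Ignoring new excisions, the final marker-free share is fW / [fW + (1 − f)M].

Because f is small, this approaches one only when M is tiny compared with W. Optical density follows the total population, so a dense culture says little about that share.

In haploid *Cyanidiococcus yangmingshanensis* NIES-4659 Ha1 with CAT–HSVtk, ganciclovir only slightly slows growth even at 2 mg/mL, whereas 10 µg/mL 5-fluoro-2′-deoxyuridine (5-FdU) kills most carriers and spares wild type. Ganciclovir's effectiveness in *C. merolae* is unsettled. If it is equally weak there, you would harvest mostly marked cells. So compare M and W first.

1. Set up wild type and the marked line in a 24-well plate, without chloramphenicol, using the *C. merolae* medium and temperature intended for selection.
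2. Give each strain no drug, a ganciclovir series up to 2 mg/mL, and a separate 5-FdU series including 10 and 20 µg/mL.
3. After seven days, look for a dose that kills the marked line and spares wild type.
4. If ganciclovir provides one, use it. If only 5-FdU does, select at that dose for three weeks.
5. Isolate clones and verify marker loss by PCR.

A student asks, "Can we count on 5-FdU here, and what if it doesn't work?"

You cannot count on it before seeing the plate. Three weeks at 20 µg/mL works in 10D with unfused HSVtk, but your construct is a fusion, and that recipe has not been shown to beat ganciclovir. If neither drug separates the strains, check the HSVtk sequence and expression, then widen the dose range. Run the seven-day plate now, and commit the reporter line to a dose that passes.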